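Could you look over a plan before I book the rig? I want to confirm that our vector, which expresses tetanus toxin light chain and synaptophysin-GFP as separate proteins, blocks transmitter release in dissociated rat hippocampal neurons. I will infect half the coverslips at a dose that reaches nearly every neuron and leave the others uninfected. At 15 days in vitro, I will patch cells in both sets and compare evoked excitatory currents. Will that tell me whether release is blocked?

Yes, it will. The time to worry with this vector is when you infect sparsely and use fluorescence to decide which individual terminals are active. In such cultures, many terminals without intact VAMP2, the fusion protein that the toxin cleaves, have no visible GFP. A dark terminal is then an uncertain control.

You are comparing heavily infected coverslips with uninfected ones, so you never classify a terminal by GFP. Each current sums the responses to the stimulated inputs, whether they glow or not, and your control cells have never received the vector.

Use coverslips from the same plating and alternate between conditions on each recording day. Keep the stimulus, bath calcium and holding potential the same, and apply the same recording quality criteria throughout. Include healthy cells that give no evoked response, since that is what a block should produce. Repeat across several preparations, and express the mean infected amplitude as a fraction of the uninfected mean for each.

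Book the rig and run the comparison as planned.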